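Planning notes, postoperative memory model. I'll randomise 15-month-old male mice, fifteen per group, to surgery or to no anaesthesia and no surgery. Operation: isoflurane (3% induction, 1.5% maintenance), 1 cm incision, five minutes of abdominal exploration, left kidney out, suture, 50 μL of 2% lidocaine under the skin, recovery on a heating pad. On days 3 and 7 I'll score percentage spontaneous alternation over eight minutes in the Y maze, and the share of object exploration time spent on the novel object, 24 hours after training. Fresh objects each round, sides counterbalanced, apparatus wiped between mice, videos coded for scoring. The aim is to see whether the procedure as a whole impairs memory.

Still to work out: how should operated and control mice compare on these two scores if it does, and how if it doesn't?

Both scores pass from memory through movement to a ratio, so it is worth asking what a sore, sluggish mouse loses along the way. Alternation is the number of consecutive entry triplets covering all three arms, divided by total entries minus two. Thus 14 alternations in 22 entries and 7 in 12 both give 70%. Likewise, halving the time spent at both objects leaves novel preference unchanged. Reduced activity is plausible on day 3, but it mainly makes these scores noisier. It would have to leave very few entries or only seconds of exploration to make them uninterpretable, which is unlikely for most mice recovering normally. Report both totals, set minimums beforehand and count exclusions by group, so the sickest mice do not silently drop out.

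Object memory also has to be acquired. Training for the day 3 test falls on day 2, and a mouse that barely inspects the objects has little to remember. Comparable training exploration would dispose of that concern, or you can train to a fixed amount, such as 20 seconds. Anaesthesia, lidocaine and kidney loss need no separate controls here, because they all belong to the procedure you are testing.

If the procedure impairs memory, operated mice should score below controls, moving towards 50% on both measures. That is chance for object preference, and for alternation when each move is to one of the other two arms. As rough expectations, controls of this age might score 60 to 70% on each, and impaired mice 50 to 55%. A gap on day 3 that narrows by day 7 suggests recovery, while a gap on both days suggests persistence. Only one score may fall, since the tests probe spatial working memory and 24-hour recognition respectively. If memory is spared, both groups should score similarly and above chance, even if operated mice make fewer entries and explore less.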